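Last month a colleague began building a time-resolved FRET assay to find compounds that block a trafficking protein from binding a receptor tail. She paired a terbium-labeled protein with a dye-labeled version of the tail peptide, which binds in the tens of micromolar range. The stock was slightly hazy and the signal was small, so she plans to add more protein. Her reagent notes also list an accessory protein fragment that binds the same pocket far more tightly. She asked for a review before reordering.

She should move the dye to the accessory fragment. The tail binds too weakly to give much complex, and the haze suggests that labeling has reduced its solubility. More protein cannot be relied on to cure either problem and makes inhibitors look weaker. A displacement probe only needs to occupy the pocket being targeted. She should check that the labeled fragment dissolves and binds, then titrate in unlabeled tail peptide as the control, requiring a sigmoidal fall toward background. Hits must then be confirmed against the receptor tail itself.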